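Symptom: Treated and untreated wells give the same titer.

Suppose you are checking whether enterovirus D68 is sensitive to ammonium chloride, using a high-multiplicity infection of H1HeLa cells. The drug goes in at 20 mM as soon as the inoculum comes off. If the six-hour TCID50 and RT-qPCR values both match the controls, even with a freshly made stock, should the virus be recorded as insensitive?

Explanation: This result is expected when the drug is present from the end of adsorption. In these cells, the same 20 mM first added at three hours, while the virus is growing exponentially, sharply lowers titer and reduces viral RNA. Fresh stocks and extra assays will not reveal that if the timing stays the same.

Action: Repeat with both starting times side by side, leaving the drug on. Give each a drug-free control with identical medium changes, and harvest everything at six hours. Enter your original result as "normal yield under continuous treatment."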